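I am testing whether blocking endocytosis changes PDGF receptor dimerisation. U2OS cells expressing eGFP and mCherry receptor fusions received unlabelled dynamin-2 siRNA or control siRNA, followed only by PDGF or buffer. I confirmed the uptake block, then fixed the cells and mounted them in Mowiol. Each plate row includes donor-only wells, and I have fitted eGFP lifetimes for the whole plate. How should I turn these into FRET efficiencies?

Calculate E = 1 − τDA/τD for each well, where τDA is its lifetime with acceptor and τD is the donor-only lifetime from the same row.

This calculation misleads when a fluorescent compound such as dynasore survives processing and spreads into the mountant, adding short-lived light that even matched references cannot correct. That situation calls for drug blanks and an anisotropy cross-check. You blocked dynamin with unlabelled siRNA, which adds no such light, so the ordinary calculation applies. Go ahead and compare the PDGF-induced change in E between knockdown and control across independent experiments.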